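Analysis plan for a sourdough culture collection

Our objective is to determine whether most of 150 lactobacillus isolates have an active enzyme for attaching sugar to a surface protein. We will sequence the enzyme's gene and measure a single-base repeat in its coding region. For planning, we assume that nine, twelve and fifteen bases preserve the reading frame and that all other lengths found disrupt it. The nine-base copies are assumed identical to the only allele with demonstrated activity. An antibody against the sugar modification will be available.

A quick tally of intact frames would present the twelve- and fifteen-base isolates as active without evidence. In Neisseria meningitidis, the pilin-modifying enzyme PptA works with an eight-base repeat but gives no detectable modification with the equally in-frame eleven. That finding does not settle how our enzyme behaves, but a comparable loss would exaggerate our total.

We will score nine ON, frameshifts OFF, and twelve and fifteen unresolved. For each unresolved length, we will immunoblot denatured protein from a few independent isolates alongside active and frameshifted controls. We will confirm that the recipient protein is present and resequence the repeat in those cultures.

With valid controls, consistent modification will make a length ON. Consistent absence despite the recipient will make those isolates OFF. Mixed results will leave the length unresolved and prompt inspection of other pathway genes.

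While waiting, we will first try reporting the range A/150 to (A + U)/150, with A isolates ON and U unresolved. If both ends fall on the same side of one half, we will draw our conclusion. Otherwise, we will assay the commoner unresolved length first.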